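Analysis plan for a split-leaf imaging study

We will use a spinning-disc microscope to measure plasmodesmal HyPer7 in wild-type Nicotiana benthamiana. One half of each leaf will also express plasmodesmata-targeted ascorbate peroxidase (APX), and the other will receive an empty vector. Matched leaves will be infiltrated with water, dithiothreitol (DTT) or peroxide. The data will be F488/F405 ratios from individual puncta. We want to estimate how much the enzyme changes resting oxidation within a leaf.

The primary outcome will be the raw ratio in water-treated leaves, averaged over puncta within each half. We will calculate the difference between the APX and empty-vector halves, with the plant as the unit of replication.

We will not scale each half to its own DTT reading. DTT lowers the ratio at ordinary wild-type plasmodesmata but raises it where targeted APX is present. The enzyme halves would receive a falsely high minimum, understating their oxidation and distorting the estimated effect. Pairing within a leaf cannot cancel this error, because it falls on one half only.

For both constructs, we will show raw ratios three minutes after 10 mM DTT beside the matched water values, to document the direction of each response. DTT readings will enter no estimate of the enzyme's effect. Peroxide readings will also be presented unscaled, since APX suppresses that response at plasmodesmata.

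For display, ratios will be divided by the mean empty-vector mock. We will conclude that APX lowers resting sensor oxidation if the confidence interval for the paired difference, APX minus empty vector, lies below zero.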